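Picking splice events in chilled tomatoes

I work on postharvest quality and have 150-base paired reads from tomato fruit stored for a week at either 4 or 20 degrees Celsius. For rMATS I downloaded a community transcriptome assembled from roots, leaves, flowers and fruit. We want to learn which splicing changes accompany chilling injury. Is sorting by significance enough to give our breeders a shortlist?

Top answer: No, because significance does not show that fruit makes both forms. rMATS constructs events from your transcriptome, root and flower isoforms included. Entries in wholly silent genes should matter little. Those overlapping fruit transcripts can swell the hit list with real events as well as phantom ones, and some phantoms survive very strict cutoffs.

I would do a second run on unchanged alignments, keeping isoforms with support at either temperature. Compare by coordinates in both path orientations and note what only the community file finds. Don't automatically throw those away, as heavy pruning loses true events too.

Spend most of your effort on proving each route through the event. Fruit long reads covering the whole route are ideal. Otherwise, combine warm and chilled libraries, which protects cold-only forms, and insist on split reads for each defining junction. That includes both sides of an included exon.

Work out what fraction of each run's significant calls lacks support, then see how it moves with the read threshold. Neither the error rate nor this screen is established for tomato, so check the shortlist by RT-PCR.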